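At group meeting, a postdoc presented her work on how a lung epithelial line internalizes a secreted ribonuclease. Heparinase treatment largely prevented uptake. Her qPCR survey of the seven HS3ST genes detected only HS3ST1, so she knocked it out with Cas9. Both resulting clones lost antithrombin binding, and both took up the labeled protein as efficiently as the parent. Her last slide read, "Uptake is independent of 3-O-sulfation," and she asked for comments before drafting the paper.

The reviewer asked her to change the slide to, "Uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate, and other 3-O-sulfated structures remain untested." Her two checks seem to confirm each other, but they can share a blind spot. Products can be present without detectable transcripts, and antithrombin recognizes only some of them. Such clones may lose a single structure and retain most of their 3-O-sulfation. How general this is remains uncertain.

To see what her clones retain, she should protease-digest about four million cells per genotype, add a carbon-13-labeled recovery standard, and purify and desalt the heparan sulfate. Labeled standards for several 3-O-sulfated motifs go in before heparin lyases I and II, and labeled disaccharides go in afterward. Following 2-aminoacridone derivatization, LC-MS/MS must cover the lyase-resistant tetrasaccharides along with the disaccharides. She can then calculate amount = (native area / standard area) × standard added, and compare each species and the total with the parent.

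Her claim can extend only to the species lost. Blocking with antithrombin would not broaden it, since that misses the same motifs.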